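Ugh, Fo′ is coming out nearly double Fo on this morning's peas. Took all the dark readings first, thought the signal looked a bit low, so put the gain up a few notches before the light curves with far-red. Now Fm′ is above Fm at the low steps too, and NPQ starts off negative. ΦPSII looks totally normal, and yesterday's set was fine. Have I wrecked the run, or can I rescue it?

You can very probably rescue it. Raising the gain multiplied all your light readings by one factor, while Fo and Fm stayed on the old scale. That inflates Fo′ and Fm′ and drives NPQ negative, but cancels out of ΦPSII, which is why it looks normal.

1. Find both gain settings in the file or your notes, and check that measuring light intensity stayed the same. If you changed that too, reproduce both changes in step 3.

2. Check for clipping, which is the one thing you can't undo. Look for Fm′ values at the instrument's ceiling, or suspiciously identical ones, especially at the low steps. Discard those points, including their ΦPSII.

3. Clamp a fluorescence standard in place and read it at both gains without moving anything, subtracting the blank at each. The high reading divided by the low is your factor, which I'd expect to be around two. Without a standard, use the steady Fo of a dark-adapted leaf under weak measuring light.

4. Multiply the original Fo and Fm by that factor and recalculate. If you didn't zero at the new gain, first remove any leftover offset from the light readings. For NPQ, the corrected value is factor × Fm/Fm′ − 1, so with a factor of two, an apparent −0.45 becomes 0.10.

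5. Compare with yesterday's curves. NPQ should now start near zero and rise, with Fo′ at or below the rescaled Fo.

Fv/Fm is fine as it stands. Provided the zero was right and nothing clipped, so are ΦPSII, ETR, and qP and qL from measured Fo′. Besides NPQ, you need to recalculate qN, ΦNPQ and ΦNO.

If you can't recover the settings, keep those unaffected parameters and repeat the curves for NPQ on fresh dark-adapted leaves. Avoid forcing the first step to zero, as that hides any real quenching there. Next time, set the gain on a spare leaf, with Fm around two thirds of full scale, then zero and leave it alone.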